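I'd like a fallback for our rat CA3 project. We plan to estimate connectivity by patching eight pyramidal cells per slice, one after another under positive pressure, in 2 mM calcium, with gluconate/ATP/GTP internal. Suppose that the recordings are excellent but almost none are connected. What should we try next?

Look at what your method delivers to the tissue before you measure. Anything applied to a working system can hinder it unnoticed. Antibody used to mark a protein's secretion from endothelial cells, for example, traps that protein at the exit.

You would be delivering internal solution with each of eight approaches. If it dampens transmission, you'll mistake connected cells for unconnected ones.

Patching can mask CA3 connections, possibly through that spilled ATP and GTP. On limited evidence, excellent recordings can show 1% or less where nucleotide-free pipettes or voltage imaging show 4–5%. So before invoking sparse wiring or cut axons, interleave your internal with an ATP/GTP-free version in separate, matched slices. Aim for about 500 directions each, keep pressure low, watch for rundown, and compare the detection rates.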